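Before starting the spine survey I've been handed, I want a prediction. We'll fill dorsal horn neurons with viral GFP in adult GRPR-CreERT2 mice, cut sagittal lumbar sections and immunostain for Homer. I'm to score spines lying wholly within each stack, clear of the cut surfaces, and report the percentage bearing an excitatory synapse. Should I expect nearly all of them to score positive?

Truncated spine heads would be the standard source of false negatives, but I'm scoring only intact ones.

Still, each negative will rest on failing to see a single protein. Neuronal types differ in how well a given protein marks their synapses, so a blank could reflect my choice of marker.

On these cells I should expect many blank spines, and calling them uninnervated would make my percentage too low. It's an unexplained property of GRPR neurons that Homer staining is feeble at many of their excitatory synapses. The puncta around them look fine, and their Homer1 transcript levels give no warning.

I'll ask to put AAV9-hSyn-flex-PSD95-tagRFP in with the fill, at around 5 × 10⁹ genome copies per 300 nl, with tamoxifen four to five days after surgery and perfusion at about 18 days. Where a dendrite expresses both constructs, most spines should hold a red punctum. I'll score those puncta, confirming that they face glutamatergic boutons.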